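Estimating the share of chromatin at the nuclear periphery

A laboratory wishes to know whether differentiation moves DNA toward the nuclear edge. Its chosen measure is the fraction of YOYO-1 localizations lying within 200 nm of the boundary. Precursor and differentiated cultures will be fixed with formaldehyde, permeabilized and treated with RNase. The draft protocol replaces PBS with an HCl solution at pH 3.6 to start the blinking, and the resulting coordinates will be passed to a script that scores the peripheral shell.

Localization coordinates record the nucleus at the size it had during imaging, and rapid acidification changes that size even after fixation. A volume loss of about 40% can occur in ten minutes, including in low-salt solutions that might be expected to cause swelling. A 200 nm shell then takes in a larger share of the nucleus. If the two cultures contract differently, preparation alone could imitate a movement of DNA.

The remedy is to lower pH slowly in both cultures, which also yields cleaner localization data.

1. Before fixation, label replicating cells with EdU for about 12 minutes. Afterward, attach a dye spectrally separate from YOYO-1.
2. Incubate the permeabilized, RNase-treated cells in about 12 nM YOYO-1 for 45–60 minutes and wash. Poor penetration would itself favor the periphery.
3. Acquire reference confocal stacks in PBS.
4. Enclose each sample in freshly mixed PBS, 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase. Stored mixture is already acidic, and pyranose oxidase will not supply the acid.
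5. Let gluconic acid build up for three to five hours. A matched preparation should cross pH 4 near the third hour and level off around 3.7.
6. Image near 490 nm at 1–2 kW/cm² when emission has declined by roughly 80% and single flashes are distinguishable.
7. Repeat the stacks and compare each nucleus with its own earlier volume. Where EdU foci exist, compare their counts and nearest-neighbor centroid distances, allowing for the upward bias from roughly 10% fewer detections.

Then divide the localizations in the shell by the nuclear total, without a shrinkage correction. The 40% value has only narrow support from one human line, so verify each culture separately. Confocal agreement cannot guarantee nanoscale preservation, and rescaling abruptly acidified images is no dependable substitute for preparing them slowly.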